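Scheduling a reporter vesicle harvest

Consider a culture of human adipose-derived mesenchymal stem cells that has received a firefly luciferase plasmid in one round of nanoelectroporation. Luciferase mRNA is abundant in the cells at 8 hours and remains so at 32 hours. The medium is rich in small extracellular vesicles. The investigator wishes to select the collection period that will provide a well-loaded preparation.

Begin collecting immediately after poration, and let measured vesicle cargo determine when to finish. Vesicle mRNA can peak as early as cellular mRNA, around 8 hours, ahead of maximal release around 12. It then falls quickly, so persistent expression and plentiful particles are misleading guides. Assay successive 4-hour fractions for transcript copies, M, and particles, N. Compare yield, ΣM, with pooled loading, ΣM/ΣN, and finish when new fractions chiefly dilute the pool. Start with 0–16 hours, but verify this locally, because the supporting evidence covers only one cell type and device.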